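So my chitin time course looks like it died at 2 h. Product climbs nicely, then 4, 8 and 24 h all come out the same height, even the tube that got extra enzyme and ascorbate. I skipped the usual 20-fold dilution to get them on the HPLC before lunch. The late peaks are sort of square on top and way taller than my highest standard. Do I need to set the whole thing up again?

No, probably not. Square tops above your highest standard mean the detector is saturated, so different concentrations all look the same, including your topped-up tube.

Dilute what's left of each sample 20-fold and rerun with standards. Try the 24 h sample first at both 20-fold and 40-fold. If the peaks are in range and the area halves, you're fine. Otherwise, dilute further. Run a blank beforehand to check for carryover, and redo any early points above your top standard.

If the plateau survives dilution, it's real, and no response to extra enzyme and ascorbate would suggest the accessible chitin is used up. You only need to start over if there's no sample left, so rescue those vials from the autosampler.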